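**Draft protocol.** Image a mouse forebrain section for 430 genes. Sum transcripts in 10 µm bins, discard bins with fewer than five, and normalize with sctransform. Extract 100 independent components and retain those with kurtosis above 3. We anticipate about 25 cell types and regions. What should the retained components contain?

**Comments.** Too few components would leave signals combined, but 100 is generous for your expected diversity.

More troubling is the small amount of material behind each row. Relationships are hard to learn from rows that record only a handful of events, and a model may end up describing variables singly.

These bins will mostly contain pieces of cells. Expect many components with one to three genes, probably because markers coincide too rarely. The kurtosis filter won't protect you, as kurtosis increases when bins shrink, so broken signatures could pass as excellent ones. Wider bins retain multigene signatures, even for scattered types such as microglia.

1. Change the default to 40 µm, and also run 10, 20, 30, 60 and 90 µm.
2. Standardize loadings within components, and count genes reaching |z| ≥ 3.
3. Graph the shares of components with one contributor and with up to three.
4. Use a width safely above the jump in those shares that preserves the regions you need.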